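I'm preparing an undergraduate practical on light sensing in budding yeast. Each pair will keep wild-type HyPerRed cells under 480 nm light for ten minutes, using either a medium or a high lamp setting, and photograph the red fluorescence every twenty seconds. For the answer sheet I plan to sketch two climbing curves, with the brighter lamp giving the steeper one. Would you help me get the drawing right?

Draw the raw curves flat for a couple of minutes, then sloping downward at rates that depend on the lamp. Peroxide does rise, but bleaching probably hides the brightening.

Give each pair a second slide of yeast expressing peroxide-insensitive C199S to image identically. Have them divide each cell's readings by its pre-light reading, then divide the sensor results by the average C199S result at the same time and lamp setting. This removes fading that dims both probes by the same fraction.

Sketch C199S falling further than the sensor, and put your two climbing curves in a second panel labeled "corrected ratio".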